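One stray arginine can decide whether a hybrid of the protein Oct4 makes any stem cells. When a connecting segment is borrowed from a related protein, this amino acid can come along from the motif next door. Possibly by altering charge or spacing, it turns a partial defect into a total one.

A mobile genetic element in yeast offers a companion case. Researchers disrupt its integrase gene to stop it inserting into chromosomes, but the missing protein also helps its DNA recombine, so blocked insertion seems to cost more recombination than it does. Each intervention is wider than intended, and its intended subject looks too important.

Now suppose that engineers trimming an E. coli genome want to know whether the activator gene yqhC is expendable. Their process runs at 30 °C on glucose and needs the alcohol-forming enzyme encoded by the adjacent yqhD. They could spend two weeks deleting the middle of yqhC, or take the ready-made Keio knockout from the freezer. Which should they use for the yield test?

Once again, the verdict on one part depends on what leaves with it. The activator stands where the connecting segment and insertion stood, and the extra casualty is the production enzyme, because the Keio deletion extends into the beginning of yqhD. Poor yield would persuade the engineers that yqhC must stay, even if it could go.

They should spend the two weeks. Mapping the library strain's construction primers onto the current genome annotation will show the overreach. Their own deletion should stay inside yqhC, spare the DNA between the genes, and have both junctions sequenced. The activator may still prove necessary, in which case supplying yqhC alone on a plasmid should restore the new strain's yield.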